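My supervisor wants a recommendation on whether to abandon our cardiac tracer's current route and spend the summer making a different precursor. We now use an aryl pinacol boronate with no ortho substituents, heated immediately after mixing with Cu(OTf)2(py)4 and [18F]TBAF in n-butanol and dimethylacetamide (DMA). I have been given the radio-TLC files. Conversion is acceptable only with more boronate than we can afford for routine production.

Most people would price the high loading and declare the route too expensive. I can't conclude that yet, because mixing everything together can forfeit about half the conversion attainable with little precursor. The route deserves a test in which fluoride and copper are stirred alone first.

I'll dry the activity with 0.75 µmol tetrabutylammonium bicarbonate, redissolve it in 200 µL n-butanol, and add about 4.9 mg of copper complex in 100 µL DMA. That gets five minutes of stirring at room temperature. Only afterward will I introduce 7 µmol of boronate in 300 µL DMA, heat for ten minutes at 110 °C, cool, and add 1 mL water.

This benefit hasn't been established across substrates, so I'll repeat each order several times and verify the product by HPLC co-injection. Keeping the pre-stir, I'll then step copper and boronate down together until conversion approaches our minimum. That is the loading to price. I'll recommend a new precursor if the route still misses our target at an affordable amount.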